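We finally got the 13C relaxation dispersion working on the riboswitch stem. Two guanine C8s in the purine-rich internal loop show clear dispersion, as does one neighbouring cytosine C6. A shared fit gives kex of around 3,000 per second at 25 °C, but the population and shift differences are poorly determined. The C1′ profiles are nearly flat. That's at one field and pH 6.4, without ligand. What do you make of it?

My best bet is a local base rearrangement, such as a change in purine pairing that also perturbs the neighbouring cytosine. Flat C1′ profiles argue against substantial repuckering or bulging out. A guanine syn/anti flip remains possible, since in RNA that need not shift C1′. At pH 6.4, the other serious candidate is transient protonation of the cytosine or a loop adenine.

The poorly determined parameters are expected if exchange is fast, because you then measure only the product of the populations and the squared shift difference. Report kex, provided the individual fits agree, but hold off on a population.

I'd next collect off-resonance R1ρ at 10 to 15 °C to slow the exchange, with spin locks from about 150 to 2,000 Hz and offsets out to three times each strength. That can separate population from shift and give the shift's sign. A second field helps, but won't break the degeneracy if exchange stays fast.

Then repeat one guanine and the cytosine near pH 7.4. A roughly tenfold drop in the minor population points to protonation, while little change favours neutral rearrangement. Include adenine C2 if labelled, since protonation moves it strongly upfield. A C8 shift about 3 to 4 ppm downfield would suggest syn guanine, testable with 8-bromoguanosine.

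Finally, try saturating ligand. Lost dispersion would link the motion to binding, though it wouldn't prove conformational selection.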